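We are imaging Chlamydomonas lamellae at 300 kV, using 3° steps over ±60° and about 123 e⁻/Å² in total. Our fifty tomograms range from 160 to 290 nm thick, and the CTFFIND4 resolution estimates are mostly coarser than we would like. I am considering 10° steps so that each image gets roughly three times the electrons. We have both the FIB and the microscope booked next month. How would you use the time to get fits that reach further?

Mill thinner lamellae and keep your 3° steps. Moving from 3 to around 9 e⁻/Å² should raise the CTFFIND4 score, but expect the untilted fits to end about where they do now. At those exposures, local thickness can account for over half of the variation in fitted resolution. A likely explanation is that the top and bottom of a thick slab produce rings that fall out of step.

Before the booking, find the image in each series where the beam is normal to the lamella. Note its resolution estimate separately from its score, and graph that estimate against the tomogram's thickness. Your 160–290 nm spread should show what thickness to request. If the graph is ambiguous, start with a ceiling near 180 nm, which is a working guide for averaging and has not been established as a CTF cutoff.

On the first new tomograms, verify that the thickness came down and the fits improved, since a correlation cannot guarantee the gain.

Switching to 10° would also cut your 41 views to 13, which tends to harm patch tracking, template matching and the final average.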